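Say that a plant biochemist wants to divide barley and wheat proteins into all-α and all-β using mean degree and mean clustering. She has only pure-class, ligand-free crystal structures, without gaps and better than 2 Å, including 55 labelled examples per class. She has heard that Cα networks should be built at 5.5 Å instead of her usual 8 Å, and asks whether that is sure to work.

Question 1: Can she count on it?

Yes. With such structures, expect about nine in ten or more to be classified correctly, possibly fewer in unfamiliar families.

Question 2: Why does the distance matter?

The customary 7.0–8.5 Å cutoff makes the classes overlap. The same averages separate them in a narrow window near 5.5 Å, which closes by 5.0 Å.

Question 3: What should she do?

She should link Cα atoms under 5.5 Å apart, including chain neighbours, recalculate both averages, and fit a logistic regression to her labelled proteins.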